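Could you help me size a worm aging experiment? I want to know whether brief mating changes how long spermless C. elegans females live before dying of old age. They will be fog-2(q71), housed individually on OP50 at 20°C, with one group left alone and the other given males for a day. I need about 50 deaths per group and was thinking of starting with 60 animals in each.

Sixty animals would give you only about 25 usable deaths. Expect vulval rupture to remove over half of the unmated females. Mated females rarely rupture, but about half are killed by eggs hatching internally.

Make your default assumption that 40–45% of each group will die of old age. Divide the deaths you need by that fraction: 50 / 0.40 is 125 animals, or about 150 if you use a cautious 0.33. Add extra females separately to cover failed matings.

Because results vary from lab to lab, first follow about 30 unmated and 30 mated females side by side until all have died. Recalculate each group from its own losses, keeping a margin because so few animals give a rough estimate.

Fix your exclusion rules beforehand, and tabulate the day and cause of each loss by group. Your lifespans will describe only animals that escape both fates. Extra worms cannot remove that selection, so repeat the analysis with both events counted as deaths.

Reserve plates for 125–150 per group, and start the pilot now.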